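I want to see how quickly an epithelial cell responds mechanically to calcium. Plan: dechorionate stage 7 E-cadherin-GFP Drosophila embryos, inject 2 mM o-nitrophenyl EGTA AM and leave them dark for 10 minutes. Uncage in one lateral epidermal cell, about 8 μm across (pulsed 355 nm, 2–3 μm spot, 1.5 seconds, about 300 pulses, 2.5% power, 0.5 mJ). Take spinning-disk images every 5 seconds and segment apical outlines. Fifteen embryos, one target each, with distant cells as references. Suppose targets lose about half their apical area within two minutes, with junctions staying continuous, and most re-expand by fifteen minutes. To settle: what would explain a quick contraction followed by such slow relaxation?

The target holds roughly a picolitre, and buffered calcium, diffusing at roughly 10–30 μm²/s, crosses it in about a second. Release ends with the 1.5-second flash, and pumps and unphotolysed cage should remove most of the excess within tens of seconds to a few minutes. Lingering released calcium therefore fits a fifteen-minute recovery poorly.

Ultraviolet injury could also admit calcium and cause contraction. If the whole 0.5 mJ reached the cell, each pulse would carry about 1.7 μJ, enough to warrant concern, although optical losses may reduce this considerably. However, substantial wounding would tend to produce recoil, broken junctions or extrusion. Continuous junctions and re-expansion make it the less likely cause. Identical illumination of buffer-injected embryos would test for milder stimulation, which distant cells cannot reveal.

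The likeliest explanation is that brief calcium release triggers a longer-lived actomyosin response. Active motors halve the area, shortening the diameter by about 2.3 μm at roughly 1 μm per minute. Re-expansion, roughly six times slower, requires contractile signalling to subside, myosin to be dephosphorylated and the compacted cortex to remodel, while modest tension from neighbours pulls against viscous resistance. Five-second imaging resolves both phases, though it cannot resolve an onset delay shorter than one frame.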